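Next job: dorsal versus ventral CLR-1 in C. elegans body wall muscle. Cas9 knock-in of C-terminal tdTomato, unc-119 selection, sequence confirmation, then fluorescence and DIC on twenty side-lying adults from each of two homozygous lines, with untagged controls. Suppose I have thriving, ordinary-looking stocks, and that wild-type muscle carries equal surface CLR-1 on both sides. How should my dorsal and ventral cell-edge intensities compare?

I'm relying on what any fluorescent knock-in assumes, that the protein tolerates its tag. Could bulky tdTomato cripple CLR-1? Substantial loss of CLR-1 causes fluid accumulation, a clear body and, when severe, death. My homozygous stocks thrive and look ordinary, so serious impairment is unlikely. A subtle defect would have to affect dorsal and ventral muscle differently to change my answer, and I see no reason for that.

Edge intensity measurements also work best on thin, isolated cells, whereas I have a cylinder of closely packed tissues. Depth could dim one side, but a side-lying worm presents its nearer dorsal and ventral quadrants at similar depths, so that error should be small.

I also wonder about neighboring cells, since the endogenous tag labels every expressing tissue. Hypodermis overlies both quadrants and should contribute similarly to each. The ventral cord and vulva could add local signal, but I can avoid those with DIC, while untagged animals show me the autofluorescence.

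I therefore expect approximately equal dorsal and ventral edge intensities, with a within-animal ratio near one in both lines, when I compare background-subtracted edges at matched depths and body positions.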